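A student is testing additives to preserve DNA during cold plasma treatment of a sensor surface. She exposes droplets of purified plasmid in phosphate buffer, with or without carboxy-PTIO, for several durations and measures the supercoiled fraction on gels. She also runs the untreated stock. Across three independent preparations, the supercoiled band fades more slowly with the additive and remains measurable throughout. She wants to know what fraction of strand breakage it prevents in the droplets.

Measured damage is the sum of the starting damage, any damage caused by the additive, and the exposure damage that escapes scavenging.

Call these B, R and (1 − p)D, where p is protection and D is the unprotected exposure damage. Buffer gives V = B + D, while the additive gives S = B + R + (1 − p)D. Thus V − S = pD − R, and a large R can conceal real protection.

That term matters in living cells. In lymphocytes, carboxy-PTIO alone can produce comet damage near 60%, which plasma does not increase. Laboratories see different outcomes in other cells and assays, so anyone using cells should check R on unexposed ones.

These droplets contain purified plasmid, with no metabolism, membranes or nucleases through which such injury could arise. R drops out, and the usual comparison holds:

p = 1 − (S − B)/(V − B).

Randomly placed breaks leave a supercoiled fraction f = exp(−n), where n is the mean number of breaks per molecule. She should therefore convert each lane to −ln(f), take B from the stock, and calculate p for each duration and preparation. Its mean and spread answer her question.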